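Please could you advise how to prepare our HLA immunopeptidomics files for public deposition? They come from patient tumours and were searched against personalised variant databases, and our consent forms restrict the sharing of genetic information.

I'd use a split deposit, with the raw data and anything patient-specific under controlled access, and only reviewed, non-identifying results in public. Raw spectra can be searched again to reveal germline variants and infer HLA type, so removing the personalised databases doesn't make them anonymous.

First, ask your data protection officer and ethics committee to confirm in writing what the consent allows, because it may exclude even controlled sharing. Don't upload to PRIDE or MassIVE in the meantime, as their private stage is intended to end in public release.

The controlled tier should hold raw files, peak lists, personalised FASTA files, VCFs, full search results, spectral libraries, HLA genotypes and detailed clinical data. EGA or dbGaP are the usual places to ask, depending on your jurisdiction and funder, but confirm that they'll take your mass spectrometry files. You'll need a data access committee and an access agreement, which can take months, so start now.

For the public tier, prepare reference-matching peptide lists, summary quantities, search parameters, software versions, FDR thresholds and code. Remove variant peptides, their reference counterparts and custom protein accessions. Pool the lists across patients where possible, since individual repertoires reveal HLA type. Somatic neoantigens are generally less identifying than germline variants, but include them only with explicit approval. Zenodo or the paper's supplement suits these tables, since ProteomeXchange normally expects raw data.

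For both tiers, assign fresh random sample codes and keep the key locally. Check file names, raw file headers and embedded paths for hospital numbers, initials and dates. Also inspect mzIdentML and Skyline files, which can carry the personalised sequences inside them. Include an SDRF sample sheet and checksums, and have a colleague search the public package for known identifiers and variant peptides.

If the consent rules out external archiving, keep the data at your institution with a documented request procedure, or seek fresh consent. Tell the journal early, and agree how reviewers will get access.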